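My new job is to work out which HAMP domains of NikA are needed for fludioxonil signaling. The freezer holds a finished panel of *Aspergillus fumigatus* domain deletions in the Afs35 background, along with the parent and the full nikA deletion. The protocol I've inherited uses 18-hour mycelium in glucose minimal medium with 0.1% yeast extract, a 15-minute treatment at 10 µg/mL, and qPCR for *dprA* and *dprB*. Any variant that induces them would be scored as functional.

At 10 µg/mL in these cultures, even the full deletion partly induces both genes. That means a completely dead variant could pass as weakly functional, and I'd wrongly call its missing domain dispensable.

I need a dose at which induction requires NikA. At 0.1 and 1 µg/mL, the parent responds and ΔnikA doesn't, so I'll first run those two strains with vehicle, 0.1, 1 and 10 µg/mL to confirm that separation in my hands. A short time course will show whether anything is just arriving late.

Then the panel gets the same doses, with both controls in every batch. I'll compare each variant with its own vehicle sample and with untreated parent. Blots can support the transcripts, but ΔnikA has raised SakA phosphorylation even without drug, so a strong band alone won't count. I should also check that silent variants still make the protein before blaming the missing domain.

I'll score a variant as signaling only if it induces the genes at a lower dose where the parent responds and the full deletion stays quiet.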